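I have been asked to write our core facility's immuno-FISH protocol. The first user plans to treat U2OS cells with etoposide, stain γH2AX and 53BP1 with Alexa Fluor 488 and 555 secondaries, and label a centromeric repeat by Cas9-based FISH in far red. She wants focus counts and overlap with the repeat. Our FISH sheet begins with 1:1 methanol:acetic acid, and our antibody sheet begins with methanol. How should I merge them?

Above all, both antibodies must be on before the acid. Starting from the FISH sheet would cost her most γH2AX foci, while some 53BP1 foci would linger and make the slide look sound. Histone extraction is the likeliest explanation, with damaged epitopes the runner-up. Prebound antibodies may stay put as histones leave, or may no longer need intact epitopes.

My sequence will be prechilled methanol for 5 minutes at −20°C, three PBS washes, and 1% BSA for an hour at 37°C. Primaries follow overnight at 4°C, then secondaries for an hour at room temperature. Next come fresh, ice-cold 1:1 methanol:acetic acid for 20 minutes at −20°C, three washes and FISH. No crosslinker is needed.

Counts mostly hold, but I must warn her that damaged cells lose contrast and about a quarter of their γH2AX–53BP1 colocalization. Thresholds should come from fully processed slides.

Labs do not all get the same outcome. I will issue the antibodies-first sheet and require each user to compare both orders against methanol alone, then recount after FISH.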